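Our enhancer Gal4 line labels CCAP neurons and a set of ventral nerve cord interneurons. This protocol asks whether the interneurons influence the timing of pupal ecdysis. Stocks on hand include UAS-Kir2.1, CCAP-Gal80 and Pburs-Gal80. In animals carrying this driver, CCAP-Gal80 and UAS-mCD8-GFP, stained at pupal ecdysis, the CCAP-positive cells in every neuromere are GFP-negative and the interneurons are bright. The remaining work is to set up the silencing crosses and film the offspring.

Most people would reach for CCAP-Gal80, and here that is correct. A line from a co-expressed gene becomes useful when the obvious one supplies too little Gal80 for the driver, as CCAP-Gal80 does with MIP-Gal4 in abdominal neuromeres 1–4. Our staining already shows suppression of this driver, in the relevant cells, at the stage being scored.

1. Combine the driver with UAS-Kir2.1 and the same CCAP-Gal80 insertion used for staining, because the evidence applies to that insertion. Changing to Pburs-Gal80 would needlessly expose CCAP cells that lack bursicon.

2. Rear the animals under the conditions used for staining, so that expression is comparable.

3. Raise parental controls and animals without Gal80 alongside them. These supply baseline timing and the effect of silencing the whole pattern.

4. Film each animal and subtract pre-ecdysis onset from ecdysis onset. Record failures separately, since they have no finite interval.

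5. Compare the genotypes. Attribute a shift from both parental controls to silencing the driver's non-CCAP cells, as these are the cells in which it remains active.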